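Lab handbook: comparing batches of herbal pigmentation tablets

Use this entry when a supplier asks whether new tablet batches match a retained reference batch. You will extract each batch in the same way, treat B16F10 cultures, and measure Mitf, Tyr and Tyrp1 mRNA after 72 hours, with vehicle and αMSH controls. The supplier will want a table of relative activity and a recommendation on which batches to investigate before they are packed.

Each fold change comes from cells responding to both the tablet extract and their culture conditions. In monoculture, a melanogenic extract can leave these transcripts flat despite a working control, yet raise them with low αMSH or keratinocytes. Good and poor batches could then look identical. Your product may or may not behave this way, so begin with the reference batch.

1. Find its non-toxic limit in phenol red-free DMEM with 10% FBS. Include doses approaching that limit, because low ones may leave pigment unchanged.

2. Run vehicle, 0.2 nM αMSH, top-dose extract, their combination, and 20 nM αMSH. The combination, called priming, tests for a response that extract alone would miss.

3. At 72 hours, calculate 2^(−ΔΔCt) against β-actin. Compare primed extract with priming alone, so that αMSH's contribution is not credited to the tablet.

4. Inspect the controls. Fix the assay if 20 nM fails to raise Mitf and Tyr; Tyrp1 need not rise. Reduce the 0.2 nM dose if it acts alone, since it is meant to be inactive.

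5. Use plain monoculture if the reference works alone, and priming if only the combination works. A comparison needs a responding reference.

6. Otherwise, try co-culture. Seed 1 × 10^6 HaCaT cells per well in six-well plates, add 2 × 10^5 B16F10 cells after 24 hours, and treat 12 hours later without αMSH. Use mouse-specific target and reference primers to exclude human RNA. Retain the top dose, as Mitf and Tyr may respond only there.

7. Confirm pigment production at 3–5 days. Read medium at 405 nm, subtracting extract blanks to remove tablet colour. Dissolve pellets in 1 N NaOH with 10% DMSO at 80°C for two hours, read likewise, and normalize to protein.

8. Run all batches beside the reference at matched doses under the chosen condition. State that condition in the table, writing "active with priming" where appropriate, and flag batches that consistently fall short of the reference.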